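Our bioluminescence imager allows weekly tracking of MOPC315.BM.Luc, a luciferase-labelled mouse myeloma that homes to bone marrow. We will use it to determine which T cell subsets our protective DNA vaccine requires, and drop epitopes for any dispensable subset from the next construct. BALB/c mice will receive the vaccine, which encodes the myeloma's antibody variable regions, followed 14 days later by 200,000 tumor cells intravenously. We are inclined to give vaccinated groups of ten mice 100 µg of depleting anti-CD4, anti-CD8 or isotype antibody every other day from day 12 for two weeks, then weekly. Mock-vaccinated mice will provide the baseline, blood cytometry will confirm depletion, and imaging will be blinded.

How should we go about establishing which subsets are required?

Starting depletion on day 12 means the vaccine has already had nearly two weeks with every T cell subset present. During that time, CD4 cells can license dendritic cells to prime CD8 cells and help B cells make anti-idiotype antibody. Removing them afterwards leaves those primed cells and antibodies in place. Mice could therefore stay protected under anti-CD4 even if protection depended entirely on CD4 help. Deleting epitopes from the construct, however, removes that help from the outset. The proposed schedule tests what is needed around challenge, and risks labelling as dispensable something the next vaccine cannot work without.

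Could incomplete depletion also mislead? Blood is an imperfect guide to marrow, but repeated 100 µg doses normally deplete well, and weekly maintenance with cytometry should control rebound. I see no reason to change the dose. Anti-CD4 also removes regulatory T cells, which could slow tumor growth independently of vaccination. That would again make CD4 cells look unnecessary, and undepleted mock-vaccinated mice would not reveal it.

The readout worries me less. Bone attenuates light, but similarly across groups, and blinded serial imaging of ten mice should distinguish strong protection from its loss. A modest contribution could escape significance, so dispensability has to mean that protection remains close to the isotype group's.

I am confident that timing is the main gap. I would keep the day 12 groups and add anti-CD4, anti-CD8 and isotype groups starting about three days before vaccination, with depletion confirmed at vaccination and maintained through follow-up. I would also include CD4-depleted mock-vaccinated mice to expose any effect on the tumor alone. Protection lost only with early depletion would indicate a role in priming, while loss under both schedules would indicate a continuing requirement around or after challenge. Drop a subset's epitopes only if protection survives its absence from before vaccination onward.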